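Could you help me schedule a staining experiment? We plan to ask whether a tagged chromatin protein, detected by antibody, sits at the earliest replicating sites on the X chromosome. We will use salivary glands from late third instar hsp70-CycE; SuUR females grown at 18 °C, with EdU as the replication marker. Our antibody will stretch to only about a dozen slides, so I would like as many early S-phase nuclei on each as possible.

The choice that will save the most antibody is to induce at 35 °C. Although 37 °C is the standard for hsp70, it makes these nuclei trickle into S phase, and you would wait roughly two to three hours for the last ones. By then the first have moved on. With the gentler pulse, they enter nearly together.

1. Collect females just short of pupation, when little natural replication remains.
2. Keep them at 35 °C for 30 minutes, then move them to room temperature.
3. Dissect 70 minutes after the pulse for the very earliest patterns, or at 90 minutes, when every nucleus is replicating.
4. Put the glands in 4 µM EdU for 7–10 minutes and fix straight away.

Before using any antibody, run both times with EdU alone to confirm the schedule in your stock. Include unshocked sisters of the same stage, whose glands will not label fully. Nuclei will still vary somewhat, so stage each by its pattern. Then spend eight slides on the 70-minute glands and four on the 90-minute glands.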